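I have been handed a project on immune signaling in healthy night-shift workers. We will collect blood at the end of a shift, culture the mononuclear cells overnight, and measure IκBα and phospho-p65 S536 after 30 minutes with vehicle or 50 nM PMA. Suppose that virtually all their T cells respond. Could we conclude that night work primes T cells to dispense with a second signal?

That claim depends on a normal response that we would be inferring from a different, later measurement. A late outcome may wait on two signals even though an earlier step answers to just one. Anyone who carries the requirement backward sets the expected response too low, and ordinary cells then look exceptional.

Our two-signal expectation comes from cytokine assays with PMA and ionomycin. These markers sit much earlier, where protein kinase C can probably activate IκB kinase unassisted. We would be attributing normal T cell behavior to night work.

In healthy donors generally, 50 nM PMA alone is expected to activate NF-κB in essentially all T cells and B cells at 30 minutes, with no robust monocyte response. A whole-population shift would therefore show only that the assay works. I will keep that tube as the lymphocyte positive control and ask for matched day workers, whose cells we will process alongside. To look for priming, I will pilot lower PMA doses and compare the groups' dose-response curves, measuring each donor's IκBα loss and phospho-p65 gain against their own vehicle.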